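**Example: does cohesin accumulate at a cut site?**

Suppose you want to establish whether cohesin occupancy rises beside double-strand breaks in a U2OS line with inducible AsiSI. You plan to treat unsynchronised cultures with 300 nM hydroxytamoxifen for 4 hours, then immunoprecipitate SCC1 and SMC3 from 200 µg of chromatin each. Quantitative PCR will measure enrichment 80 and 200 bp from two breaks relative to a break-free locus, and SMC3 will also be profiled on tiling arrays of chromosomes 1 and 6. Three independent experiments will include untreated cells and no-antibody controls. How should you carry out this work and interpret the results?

Hydroxytamoxifen moves AsiSI into the nucleus, and at 300 nM for four hours neither it nor a small, matched volume of solvent should appreciably alter cohesin. The resulting damage does activate checkpoints, which could shift cells between phases with different cohesin binding. However, four hours is a small part of a roughly day-long cycle, and a general shift would also affect the break-free locus. It could hardly produce peaks centred on cut sites.

Formaldehyde fixes cohesin to DNA, while sonication fragments the chromatin. Beside a break, one fragment end is already made, and resection may remove one strand, so template recovery at 80 and 200 bp can change. Only a fraction of alleles are cut and fewer are extensively resected, however, and normalising each sample to its own input corrects most of this. Amplicons should lie wholly on one side of the cut. With fragments of a few hundred base pairs, the two distances report essentially the same neighbourhood.

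Beads and tubes can also retain chromatin nonspecifically, and protein-laden broken ends might be stickier. To explain the result, that background would have to rise by an amount comparable to the specific gain. This is unlikely after stringent washing, and the induced no-antibody control would reveal it. Agreement between two subunits also makes antibody cross-reaction unlikely.

The work can proceed as planned. Fix induced and untreated cultures identically, shear to roughly 200–500 bp, reserve input, and immunoprecipitate each subunit from 200 µg. Calculate percent input, divide by the break-free value, and compare induced with untreated cells. On the arrays, align the induced-minus-untreated SMC3 signal on cleaved AsiSI sites. A reproducible rise in both subunits above background, supported by site-centred array signal, shows that cohesin accumulates beside breaks. A modest rise is plausible because uncut alleles dilute it, and the arrays will show how far it extends.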